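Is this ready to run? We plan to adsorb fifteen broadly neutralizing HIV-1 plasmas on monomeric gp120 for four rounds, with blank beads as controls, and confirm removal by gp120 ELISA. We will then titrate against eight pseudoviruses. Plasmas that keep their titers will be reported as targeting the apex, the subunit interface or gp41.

Both your depletion and its confirmation use a free subunit, whereas your conclusion concerns the assembled protein. Parts on their own often bind less well, having lost whatever held them in shape. The synaptic protein gephyrin is an example: its small form fails to retain its partner on a column, while larger assemblies succeed, probably thanks to extra self-contacts.

Your ELISA will show only that antibodies to that gp120 are gone. Others, perhaps needing the trimer or its particular glycans, could remain and be credited to the wrong sites.

Make one change first. Add the N332 glycan supersite to the candidates for undepleted plasmas, since as many as half of N332 responses may resist adsorption. That share is uncertain, and some groups see none, so check it in your cohort. Test all fifteen on existing single and double supersite glycan knockouts, regardless of depletion. Where titers fall in more than three backgrounds, preferably spanning subtypes, report N332 dependence even if the beads removed almost nothing.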